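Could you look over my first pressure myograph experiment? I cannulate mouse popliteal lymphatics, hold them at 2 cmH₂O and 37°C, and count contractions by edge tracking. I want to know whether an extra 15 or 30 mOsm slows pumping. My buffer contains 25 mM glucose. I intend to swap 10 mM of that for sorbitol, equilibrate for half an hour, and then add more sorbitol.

Change both sugars before starting. Sorbitol itself can slow lymphatics, by up to half in rat diaphragm, so your steps could confound osmolarity with sorbitol dose. Glucose near 25 mM can almost stop popliteal vessels at low pressure.

1. Compare frequency at your glucose level and about 5 mM. Choose a non-suppressive level, probably 10–15 mM.
2. Record 5 minutes in that glucose-only buffer, then replace some glucose with equimolar mannitol for 20 minutes. Your usable window lasts while these vessels match others left in glucose alone. Rat diaphragm allows about 20 minutes, but yours may differ.
3. Do the half-hour equilibration without mannitol, or it could consume the whole window.
4. Record a 5-minute baseline in the mannitol control. Add another 15 or 30 mM mannitol, one dose per vessel, with salts and glucose fixed. Verify the solutions by osmometer.
5. Count contractions each minute until the window closes, comparing with baseline and time-matched mannitol controls.

Popliteal vessels may not slow at all, so a flat response need not mean a failed preparation.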